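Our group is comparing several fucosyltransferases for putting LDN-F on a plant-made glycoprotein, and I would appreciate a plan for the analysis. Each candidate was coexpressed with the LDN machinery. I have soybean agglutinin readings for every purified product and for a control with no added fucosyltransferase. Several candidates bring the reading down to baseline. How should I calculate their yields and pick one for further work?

The customary calculation treats percentage signal lost as percentage converted, but this rewards an enzyme even when its products have no GalNAc for the lectin to bind. Hybrid FucT9a can erase the signal while making much fucosylated terminal GlcNAc and only modest LDN-F. Schistosome FucTD and FucTE suppress it while making predominantly LDN-F. Other hosts and carriers may behave differently, so rank your candidates by their measured products.

1. Probe the candidates and control with anti-LDN-F antibody, using the staining only as a qualitative guide.

2. Free the glycans with PNGase A and acquire mass spectra.

3. Apply β-N-acetylglucosaminidase together with β-N-acetylhexosaminidase, and acquire spectra again. The control's antennae should be gone.

4. Assign the resistant peaks, allowing for core fucose (146 Da) and xylose (132 Da). Resistance alone does not identify LDN-F, because fucosylated GlcNAc also persists, 203 Da lower.

5. Estimate the two yields separately, as peak intensity over total glycan intensity after digestion.

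Choose the enzyme with the most LDN-F and the least side product, provided the blot supports that ranking.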